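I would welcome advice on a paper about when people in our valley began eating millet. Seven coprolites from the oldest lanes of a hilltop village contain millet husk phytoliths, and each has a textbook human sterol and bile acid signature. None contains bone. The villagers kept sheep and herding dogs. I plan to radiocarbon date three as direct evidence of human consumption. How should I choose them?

Choose them by host DNA. Those dogs could have eaten millet too, and neither textbook lipids nor a lack of bone rules them out. Extract about 0.25 g from inside each of the seven and obtain 2–4 million shotgun reads. Count unique dog and human reads, verify ancient damage, and interpret the balance against blanks, lane sediment and known coprolites, since no tested threshold exists. Date specimens where DNA and lipids both point to people. Any dominated by dog DNA are possibly canine and show only that millet was available locally.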